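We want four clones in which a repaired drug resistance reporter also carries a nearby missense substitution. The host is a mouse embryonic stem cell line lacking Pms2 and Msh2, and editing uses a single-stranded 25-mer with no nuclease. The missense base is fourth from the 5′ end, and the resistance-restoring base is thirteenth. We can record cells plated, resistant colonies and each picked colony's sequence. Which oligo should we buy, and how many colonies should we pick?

Follow one molecule into the genome. It anneals during replication, is trimmed, and contributes whatever remains attached to the selected base. Selection reveals molecules that delivered position 13, whether or not position 4 came along.

Let c_i be the chance that the linkage after position i is cut, among molecules giving colonies. Treating cuts as independent and ignoring other losses gives a rough model for the fraction with both changes:

p ≈ (1 − c_4)(1 − c_5) … (1 − c_12).

An endonuclease apparently removes the first six to eight nucleotides, so some early factors are small and p is low for an ordinary backbone.

The product shows where protection belongs. Linkages before position 4 do not appear in it, so protecting the terminus cannot stop these losses. A terminal locked nucleic acid (LNA) may increase colony numbers while leaving p almost unchanged. A block well inward improves later factors but leaves the early ones exposed. Protection should therefore start at the outer change and run towards the selected one.

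1. Order position 13 as an LNA and position 4 as ordinary DNA. Make linkages 4–5, 5–6 and 6–7 phosphorothioate, and leave the rest phosphodiester.
2. Transfect protected and plain versions in parallel. Plate generously, since the outer mismatch lowers yield.
3. Measure resistant colonies per cell, y, and estimate p by sequencing. Prefer the larger yp, which is the number of double edits per cell.
4. Choose the smallest n with P[Binomial(n, p) ≥ 4] ≥ 0.95. This is six at p = 0.9, nine at 0.7 and about 75 at 0.1. Keep spares.

Adjacent protection can turn a small minority into a large majority, but support comes from position 5 at one locus. Position 4 is an extrapolation, so let the pilot set p. The argument does not establish rescue with working mismatch repair or at nuclease-induced breaks.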